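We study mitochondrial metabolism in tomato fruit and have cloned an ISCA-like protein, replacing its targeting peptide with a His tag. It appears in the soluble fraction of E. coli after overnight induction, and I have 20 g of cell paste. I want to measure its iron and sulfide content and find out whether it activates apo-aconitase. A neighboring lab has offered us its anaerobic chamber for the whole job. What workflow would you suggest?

Find out which atmosphere suits this protein before committing all the paste. His-tagged mouse ISCA1 can precipitate in a chamber yet remain soluble, active and almost fully loaded in air, whereas its paralog ISCA2 purifies well anaerobically. Family resemblance therefore cannot decide for you. The cause is unknown and results elsewhere are mixed, so check your construct directly.

1. Take two equal portions of paste. Process one in the chamber and one in air, keeping both cold and the buffers identical.
2. As a starting recipe, sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin at 144,000 × g for 90 minutes. Treat the supernatant with DNase I and 10 mM MgCl₂ for 45 minutes and clarify again.
3. Bind to Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF. Elute with 200 mM imidazole and remove any precipitate.
4. Compare UV-visible spectra. This is the deciding step, because oxygen can change cluster type or binding site while the protein still holds iron and sulfide. Use Mössbauer or resonance Raman spectroscopy if the comparison is unclear. A real difference makes the chamber your default.
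5. Assay protein, iron and sulfide. For one [2Fe–2S] per dimer, occupancy is the lower of the two per-monomer ratios, and yield is moles of soluble monomer × occupancy / 2. Let yield choose the route only when the spectra match.
6. If the aerobic portion alone is usable, obtain whole-cell Mössbauer spectra from induced and uninduced cultures grown with ⁵⁷Fe. These reveal the form in E. coli, which may differ from that in tomato.
7. Before scaling up, confirm that the cluster survives a freeze–thaw and Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT.
8. Activate aconitase inside the chamber, however you purified the donor. Provide at least four irons per apo-aconitase, and include DTT, since building [4Fe–4S] from two [2Fe–2S] clusters takes electrons.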